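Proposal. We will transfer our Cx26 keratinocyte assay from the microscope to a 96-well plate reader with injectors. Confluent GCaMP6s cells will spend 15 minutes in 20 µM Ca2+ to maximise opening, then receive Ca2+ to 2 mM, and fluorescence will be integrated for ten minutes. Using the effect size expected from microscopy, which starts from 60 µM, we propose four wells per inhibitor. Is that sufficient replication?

Review. The calculation assumes that a more forceful preparation leaves the signal at least as large. With a response built in stages, that needn't hold, because what benefits the opening stage may shut down the one that contributes most.

In these cells, add-back produces a short spike and then a broad wave, possibly intracellular amplification, which dominates the integral. A plate reader will depend on that wave just as a microscope does. If it goes, the borrowed effect size will be too large, four wells may be too few, and real inhibitors will be missed.

Reducing preincubation Ca2+ from 60 to 20 µM can abolish the wave and sharply cut sensitivity. The evidence is limited to one line under imaging, so test it in your plates. Compare 20, 60 and 100 µM, with and without 100 µM flufenamic acid, and inspect the full time courses. Choose a level that retains the wave and best separates the controls, probably 60 µM, and calculate the number of wells from the difference and scatter at that level.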